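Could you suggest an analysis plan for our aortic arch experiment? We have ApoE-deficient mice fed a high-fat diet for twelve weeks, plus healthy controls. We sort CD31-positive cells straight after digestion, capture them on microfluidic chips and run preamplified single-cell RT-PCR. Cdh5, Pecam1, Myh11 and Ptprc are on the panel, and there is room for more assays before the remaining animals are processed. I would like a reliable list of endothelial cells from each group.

The most useful addition is smooth muscle cells from the same arches, in both groups. Fresh aortic endothelium can be weakly Myh11-positive throughout, so demanding a negative result could empty your list. You need real muscle to show what a contaminating level looks like.

1. Add Gpr116 and Eltd1 as independent endothelial markers, and Lgr6 and Mrgprf for muscle. Choose intron-spanning assays so that genomic DNA does not register as expression.

2. Accept only visually verified single cells with both Gapdh and Hprt.

3. Express each result as 2^(24 − Ct), assuming your detection limit is 24. Enter zero for nondetects.

4. Before discarding anything by lineage, graph the foreign markers in candidates and reference cells. Faint Myh11 in most candidates means you need a threshold. A minority matching the reference probably represents contaminants or doublets. Sorting can leave one or two unwanted cells in ten, so some filter is essential.

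5. Start with cutoff = (median candidate Ct + median muscle Ct) / 2, as long as it falls between clearly separated Myh11 distributions. Retain Cdh5-positive cells with Myh11 undetected or at a Ct above it. List overlapping cells as uncertain.

6. Check that retained cells generally express Gpr116 and Eltd1 while Lgr6 and Mrgprf stay low or absent. Treat cells strong for both sets as probable doublets.

7. Drop Ptprc-positive cells, assuming that assay shows no general background.

8. Review the thresholds separately in diseased mice. Atherosclerosis reduces endothelial Cdh5, Pecam1 and Gpr116, as well as muscle Myh11 and Lgr6, so the separation may narrow.

9. Tabulate exclusions by marker and group, and examine any rule that removes most cells. Rerun with cutoffs one or two cycles either side, and be wary of genes that follow residual Myh11.

Support for this low background is still narrow, so let step 4 decide whether it applies. It could be transcribed or carried-over RNA, and by itself it does not demonstrate a mesenchymal transition.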